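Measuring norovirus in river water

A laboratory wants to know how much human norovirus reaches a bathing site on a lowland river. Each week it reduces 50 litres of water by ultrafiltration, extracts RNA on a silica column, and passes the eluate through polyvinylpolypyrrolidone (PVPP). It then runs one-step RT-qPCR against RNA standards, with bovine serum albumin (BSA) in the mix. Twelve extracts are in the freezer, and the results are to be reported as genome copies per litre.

Most analysts trust two columns and BSA to deal with inhibitors. However, ultrafiltration concentrates humic substances, enough can survive both columns to hide viral RNA, and BSA may recover only a cycle or nothing.

The important change is to include T4 gene 32 protein (gp32). It binds single-stranded nucleic acids and probably assists reverse transcription. In an inhibited extract it may lower the threshold cycle (Ct) by five or more cycles, nominally tens to hundreds of times more signal.

First, prepare the mix with gp32 at 25 ng/µL and non-acetylated BSA at 400 ng/µL, both final. Each 25 µL reaction needs 0.0625 µL of 10 mg/mL gp32 and 0.5 µL of 20 mg/mL BSA, so add them in bulk. Start with 5 µL of template and use the same mix for standards. Do not substitute betaine or GC-rich enhancers, which can make RNA reactions fail.

Second, test the recipe, because it is unoptimized, the evidence is thin, and results differ between laboratories. Clean extracts and inhibitor-tolerant mixes may gain less. Spike norovirus RNA into your most inhibitory extracts and into clean water. Run no additive, BSA, gp32, and both, at least in triplicate on one plate.

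Third, calculate ΔCt as extract Ct minus water Ct, allowing for native virus. Suppression is approximately (1 + E)^ΔCt, where E is fractional amplification efficiency. Keep the formulation with the fewest failures and smallest delay.

Fourth, continue to spike an aliquot of every sample, since even clear water can remain inhibitory with both proteins. Use the human norovirus assay itself, as a surrogate can understate the delay.

Finally, if the delay exceeds about two cycles, dilute or purify further and retest. Additives come first because tenfold dilution costs about 3.3 cycles. Report any negative that remains inhibited as inconclusive.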